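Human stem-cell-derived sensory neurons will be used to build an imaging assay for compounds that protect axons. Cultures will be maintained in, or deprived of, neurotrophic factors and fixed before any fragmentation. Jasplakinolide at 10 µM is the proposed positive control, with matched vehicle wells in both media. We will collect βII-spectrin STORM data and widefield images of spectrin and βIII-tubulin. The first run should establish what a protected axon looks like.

The proposed positive control is a treatment that can itself remove spectrin from parts of an axon. In mouse sensory neurons, 10 µM jasplakinolide keeps most regions periodic while leaving some unstained, whereas early NGF deprivation disrupts the pattern without reducing coverage. A benchmark built only from visible rings could therefore reward incomplete protection. The evidence is narrow, so drug-treated wells in complete medium will test whether human neurons behave similarly.

We will proceed as follows.

1. We will pick isolated axons using tubulin only. Healthy wells will guide the choice of a distal sampling zone, because proximal regions may be weakly periodic.

2. We will align and threshold the widefield channels, reduce tubulin to centerlines, and calculate the proportion of their length carrying spectrin. Group rankings must survive modest threshold changes.

3. We will score STORM autocorrelation as the peak near 190 nm less the trough near 95 nm, reporting results with and without vacant segments.

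A treatment will count as fully protective only if both values match healthy controls. Normal order with reduced coverage will be labeled preservation with patchy loss.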